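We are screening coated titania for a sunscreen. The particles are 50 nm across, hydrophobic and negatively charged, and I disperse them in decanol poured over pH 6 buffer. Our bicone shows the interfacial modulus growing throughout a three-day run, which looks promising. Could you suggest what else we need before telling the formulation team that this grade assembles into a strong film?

A bicone responds to particles lying on an interface as well as to particles adsorbed in it. Your interface is probably negative and may repel this titania. However, decanol absorbs water, which could destabilize the dispersion and send aggregates down far faster than single particles. That mechanism rests on indirect evidence from silica in octanol, so test it for titania.

The priority is a three-day standing test using dry, partly wet and saturated decanol, plus dry decanol above buffer. Copy your cell's material and oil depth, watch for haze, and assay the supernatant. The deposit in monolayers is approximately ΔcH/(0.6ρd), with Δc the mass concentration lost, H the depth, ρ titania's density and d its diameter. If wetter samples settle sooner, dry the oil and keep only readings taken before appreciable buildup. Presaturating would just expose the particles earlier.

Next, measure pendant drop tension with and without particles across several pH values. A decrease supports adsorption if impurities, including shed coating, are excluded. If tension is unchanged and haze accompanies the endless rise, tell the team it is probably sediment.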